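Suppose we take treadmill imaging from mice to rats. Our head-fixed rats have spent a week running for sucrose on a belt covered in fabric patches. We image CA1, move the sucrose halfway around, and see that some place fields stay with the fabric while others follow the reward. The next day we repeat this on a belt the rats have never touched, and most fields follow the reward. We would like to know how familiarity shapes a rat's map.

These data arise in sequence, so the unfamiliar belt is also the second place where the rat meets this task. Comparing the two days mixes novelty with order. In mice, a second environment can become mostly goal-referenced and stay so after equal training. The evidence is thin and comes from tactile belts. Labs disagree for unknown reasons, and virtual reality can preserve spatial coding with little added goal referencing. You must therefore check your rats.

Counterbalance the belts, and finish the baseline before introducing belt two. Test belt two immediately and, above all, again once its lap count matches belt one's. Keep control rats on belt one to track time and repeated reward moves.

For each test, record about 100 laps on either side of a half-belt reward move. Count reliable fields that stay, follow the reward or do neither, taking your tolerance from a fixed-reward session. If each rat's proportions drift back toward baseline, novelty is supported. If the bias remains while controls hold steady, history is the better explanation.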